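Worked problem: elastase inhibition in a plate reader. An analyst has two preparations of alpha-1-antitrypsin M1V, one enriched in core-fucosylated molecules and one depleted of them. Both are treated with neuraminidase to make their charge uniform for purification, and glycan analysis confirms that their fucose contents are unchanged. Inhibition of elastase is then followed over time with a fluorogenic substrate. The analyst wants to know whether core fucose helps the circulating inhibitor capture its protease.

Both preparations lost their sialic acids before meeting elastase. Retaining fucose does not guarantee retaining its effect, because core fucose appears to act by positioning sialylated glycan tips near the reactive loop. That mechanism is inferred, but desialylation does erase M1V's fucose advantage in complex formation, so equal rates here could mislead.

Assay both preparations with and without digestion at matched concentrations. For each condition, divide the fucose-rich inhibition rate by the fucose-poor rate, using three independent experiments. Only the undigested quotient describes circulating protein. Repeat this check for each new protein or variant.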